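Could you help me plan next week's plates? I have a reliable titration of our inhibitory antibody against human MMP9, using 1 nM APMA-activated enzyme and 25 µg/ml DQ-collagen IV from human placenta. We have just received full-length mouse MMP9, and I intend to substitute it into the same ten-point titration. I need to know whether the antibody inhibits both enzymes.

Your collagen comes from human placenta, and that matters once the enzyme is mouse. At 1 nM, expect human MMP9 to give a rising trace while active mouse MMP9 follows the blank. A direct substitution would probably leave your antibody no signal to inhibit, so move both titrations to gelatin.

1. Activate both enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.
2. Read 25 µg/ml DQ-gelatin for 30 minutes, starting with 0.25 nM human or 1 nM mouse enzyme. Include no-enzyme blanks.
3. Dilute each enzyme to confirm that initial rates are proportional to concentration.
4. Titrate the antibody wherever the uninhibited signal clearly exceeds the blank. Percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

The evidence for the mouse collagen failure is thin, so spare a few wells to run both enzymes on your collagen lot for three hours. If only the human enzyme cleaves it, while the mouse enzyme cleaves gelatin, the failure belongs to that pairing.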